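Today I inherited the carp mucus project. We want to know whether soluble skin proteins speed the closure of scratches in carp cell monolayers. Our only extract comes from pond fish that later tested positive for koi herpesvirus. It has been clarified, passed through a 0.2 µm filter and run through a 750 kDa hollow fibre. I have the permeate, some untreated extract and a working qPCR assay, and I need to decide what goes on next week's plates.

Before any scratch assay, I must inoculate susceptible carp cells with the permeate and look for infection, using untreated extract and clean medium as controls. Cell damage that reappears on passage, with rising viral DNA, would disqualify the batch.

Virion size cannot settle this, because membrane ratings are nominal. The oyster herpesvirus OsHV-1 can cross 750 kDa fibres at about one part in twenty, enough to leave the filtrate about as deadly by injection as the feed. My extract could likewise lose most of its virus and still infect every well.

I will also send 10 ml through 750, 500 and 300 kDa in turn, concentrating tenfold each time and restoring the volumes with clean buffer. For each permeate, I will multiply copies per ml by the ml added per well and repeat the infection test. I want the loosest membrane that gives no infection.

The sensible first choice for OsHV-1 is 500 kDa, but that rests on little evidence and may not transfer to koi virus. My final batch needs its own test.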